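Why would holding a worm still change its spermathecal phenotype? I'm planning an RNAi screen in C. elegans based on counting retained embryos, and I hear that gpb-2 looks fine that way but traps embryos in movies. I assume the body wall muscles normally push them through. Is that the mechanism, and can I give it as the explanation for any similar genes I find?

It may be, but the disagreement between the assays doesn't demonstrate it. What happens is that gpb-2 knockdowns have normal-looking occupancy after crawling freely, then fail around half their transits when immobilized, with abnormal calcium signaling. Immobilized controls get their embryos through.

Your idea fits that pattern. So would a mount that tips a weakened spermatheca into failure. Mounting both stops movement and physically confines the animal, so this comparison can't separate the two. Nor does one gene tell you how many similar cases to expect.

Fortunately, the procedure is the same whichever is right. Follow up high counts, and film any normal-count gene you want to exclude. Put young adults on 5% agarose pads with 0.05 µm polystyrene beads, and image one of the first three ovulations at one frame per second until exit, for 30 minutes at most. Compare the failure fraction with controls mounted the same way.

When a gene shows up only in movies, report both results, offer body movement as a hypothesis in your discussion, and call the phenotype "defective under immobilization".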